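A purified ATP-gated channel on polylysine-coated mica can need minutes and high ATP doses for shape changes that take seconds under other conditions. Anyone immobilizing it this way for atomic force microscopy risks mistaking it for a slow or inactive protein. The delay and dose requirement are only roughly known.

Tight attachment may restrict subunit motion, or the positive coating may attract ATP. Alternatively, pH and ATP delivery may explain much of the gap, since the slow response occurs at pH 8.0 with ordinary ATP addition.

To see the response within seconds, at the cost of many particles moving, use this procedure:

1. Treat uncoated mica with 1 M KCl and 10 mM Tris-HCl, pH 8.0, for 30 minutes at room temperature.
2. Adsorb the protein and image in 25 mM Tris-HCl, pH 7.4, 137 mM NaCl and 2.7 mM KCl. Omit calcium to see the channel's lobes separate widely.
3. Add 200 µM caged ATP, record a baseline and uncage with UV while scanning. Run a UV-only control.

One workable way to handle blurry images is to scan at two frames per second and average ten similarly oriented particles per time point. Inspect single particles and unsymmetrized averages too, because imposing symmetry or selecting only lobed particles can exaggerate the change.

This behaviour is known for rat P2X4 on poly-D-lysine. In supported lipid bilayers at pH 7.4, that channel also responds faster, and to less ATP, than on polylysine. In general, adsorption can perturb proteins, and polycations bind anionic ligands. With a different protein or ligand charge, however, neither the slowdown nor the success of uncoated mica should be assumed.

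For other proteins, check whenever your conclusion depends on rates or doses. Compare one batch on coated and uncoated mica with identical buffer, dose, delivery and scanning, including no-ligand controls. Judge both against independently measured activity. If only the coated sample lags, reduce or replace the coating. If both lag, check pH, delivery and protein activity, then try a bilayer.

Keep polylysine for counting particles or tagged subunits, for samples activated and fixed beforehand, and for proteins shown to retain their normal dose response and kinetics on it. Otherwise, use the uncoated procedure for this channel's dynamics, and compare surfaces before timing another protein.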